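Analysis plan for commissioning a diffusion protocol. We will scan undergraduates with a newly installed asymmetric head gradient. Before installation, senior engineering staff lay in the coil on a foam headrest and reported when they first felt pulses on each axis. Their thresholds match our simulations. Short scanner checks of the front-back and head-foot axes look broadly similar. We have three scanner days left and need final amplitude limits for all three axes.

Each reported threshold reflects a particular person's nerves at a particular place in the coil. On foam, heads probably sit too far out, because the shoulders block inward error. That can raise the face-stimulating left-right threshold by roughly 20 mT/m per centimeter, and older age raises it further. The other axes respond less, so neither their agreement nor the simulations validate it.

We will therefore spend the remaining days on left-right measurements in 20–30 people of undergraduate age. We will use the actual RF coil at deepest insertion and measure the glabella's offset from isocenter on localizers. At several rise times, we will raise amplitude to first sensation, refine it, and note its location. Because position sensitivity is known from only one coil, we will repeat at 2 and 4 cm footward.

Keeping nonresponders, we will fit logit(P) = β0 + β1τ + β2G + Σ(aₖ + bₖτ)φₖ, with sensation probability P, zero-to-peak rise time τ and amplitude G, and mean-centered age and offset φₖ. Limits will sit below the amplitude giving logit(P) = 0, which half of people feel, evaluated for our youngest participants fully inserted.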